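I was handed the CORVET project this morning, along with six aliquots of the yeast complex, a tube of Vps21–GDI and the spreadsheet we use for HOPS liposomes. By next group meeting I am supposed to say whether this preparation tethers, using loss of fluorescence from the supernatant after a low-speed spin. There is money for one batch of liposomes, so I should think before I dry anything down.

The spreadsheet's 1 mol% PI3P worries me. Having some is not the same as having enough, and CORVET wants roughly ten times that, so a negative would tell me little. I will enter 10 mol% long-chain PI3P and drop PC to 37.6. Could I recover the cost by using just PC and PE around it? No, that fails even with high PI3P. The whole dilinoleoyl vacuole mimic stays, including PI, PS, PA, ergosterol and diacylglycerol. Ten is only a thinly supported working level, which I will check by titration when funds allow.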